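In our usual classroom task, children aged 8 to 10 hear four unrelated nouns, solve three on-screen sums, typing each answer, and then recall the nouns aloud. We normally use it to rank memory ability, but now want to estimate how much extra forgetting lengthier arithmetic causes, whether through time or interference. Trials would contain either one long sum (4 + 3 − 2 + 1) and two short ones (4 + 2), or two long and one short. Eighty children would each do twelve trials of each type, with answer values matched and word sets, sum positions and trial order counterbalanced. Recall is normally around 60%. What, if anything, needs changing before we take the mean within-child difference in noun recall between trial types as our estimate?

If lengthier arithmetic causes extra forgetting, children should recall fewer nouns on trials with two long sums. Could anything else produce that gap? Harder words, fatigue or a long sum falling just before recall could, but you have counterbalanced word sets, trial order and sum positions. Matching answer values equates the typing, and both trial types involve three problems and three responses. Long sums will probably delay recall and disrupt rehearsal, but you want to count both time and interference, so these need no separating.

A real cost might instead be hidden. Recall near 60% leaves room to move in either direction, so floor and ceiling effects should not conceal it. Children might rehearse during a long sum or occasionally guess its answer, but those responses are part of the net effect of setting them lengthier arithmetic in this task.

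The more serious possibility is that the contrast is too slight, since the trial types differ by only two operations. Each child attempts 48 nouns per type. Treating nouns as independent, sampling noise gives a child's difference a standard deviation of about 10 percentage points. Allowing 15, because nouns within a trial tend to be forgotten together and children differ in susceptibility, gives a standard error of about 1.7 points across eighty children. You can therefore expect a 95% interval of roughly two to three and a half points either side. That might not distinguish a very small cost from zero, but it would put a useful limit on its size.

The same noise would make individual difference scores poor for ranking children, which is your task's usual job. However, a group mean does not need reliable rankings, and would be well estimated even if every child suffered exactly the same cost.

Nothing needs changing. Run the study as planned and report the mean within-child difference, with its confidence interval, as the extra forgetting caused by replacing one short sum with a long one in this three-sum task.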